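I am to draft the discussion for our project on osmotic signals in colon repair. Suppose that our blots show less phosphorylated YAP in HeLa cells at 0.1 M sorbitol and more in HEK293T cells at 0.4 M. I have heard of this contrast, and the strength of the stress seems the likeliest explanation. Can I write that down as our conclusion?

I can offer it only as a possibility. A colon-sized rise of 0.1 M does reduce HeLa YAP phosphorylation within 20 minutes via OXSR1, and 0.4 M does increase it in HEK293T. But those are different lines, and starting phosphorylation, which depends on serum and crowding, could decide the direction. Findings also vary among labs.

I'll run 0, 0.1, 0.2 and 0.4 M for 20 minutes in HeLa alone, with serum and density fixed, measuring phospho-S127 over total YAP and CTGF expression. Our colon argument will rest on 0.1 M.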